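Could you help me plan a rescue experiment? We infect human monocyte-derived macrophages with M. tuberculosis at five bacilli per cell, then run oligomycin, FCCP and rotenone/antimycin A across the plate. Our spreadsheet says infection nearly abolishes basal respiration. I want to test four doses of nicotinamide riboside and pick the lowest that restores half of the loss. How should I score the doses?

What stands out is that your heavily infected cells all saw FCCP before their background was measured. That sequence can raise the final oxygen consumption rate, occasionally beyond the starting rate. Subtracting it exaggerates the loss you hope to reverse, and a compound that merely dampened the rise would look like a rescue.

1. Open the raw traces. Any ending above baseline invalidates the usual subtraction, although lower endings may also be inflated.
2. Remeasure the deficit. Give every condition six or more standard wells and as many on the same plate with vehicle replacing FCCP. Do likewise for each dose.
3. Normalize, then average each condition's rotenone/antimycin A minima from its FCCP-free wells. Subtract that from the last baseline to get basal respiration, or from the oligomycin minimum to get leak.
4. Using corrected basal rates, calculate rescue as (treated infected − untreated infected)/(uninfected − untreated infected). Choose the lowest dose reaching 0.5.

A real deficit may well remain. Support for this correction is still narrow, so compare both arms' endpoints in a pilot before committing donor cells.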